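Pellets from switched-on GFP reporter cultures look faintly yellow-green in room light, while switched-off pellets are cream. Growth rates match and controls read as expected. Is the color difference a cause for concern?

No, that is what you'd expect. GFP absorbs blue light and emits green, so well-expressing cells packed into a pellet often look yellow-green even in room light. Cream is the normal color of cells without it. With matching growth rates and well-behaved controls, there is no sign that expression is burdening the cells, so carry on.

The color makes a handy check for swapped tubes, and it is much clearer on a blue-light transilluminator with an orange filter. Keep using your fluorescence readings for actual numbers, since the shade also depends on pellet size and GFP maturation, and it can't tell you what fraction of cells switched.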